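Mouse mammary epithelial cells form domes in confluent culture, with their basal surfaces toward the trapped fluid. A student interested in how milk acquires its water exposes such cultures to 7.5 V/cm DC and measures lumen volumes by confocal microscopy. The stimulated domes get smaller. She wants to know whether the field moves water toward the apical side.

**1. Why does shrinkage leave her question unanswered?**

The field may also make the monolayer migrate. This electrotaxis probably breaks dome rims, allowing lumens to drain even when transport is filling them. More replicates would preserve the error, and tracking would only reveal the movement.

**2. What should she do instead?**

She should stall migration by titrating the PI3K inhibitor LY294002 on flat sheets, starting near 25 µM and avoiding doses that reverse movement. After removing silicone stencils, she should preincubate for an hour, maintain the dose, and run field and sham with and without drug. Crucially, she must verify stillness around each dome, using a speed cutoff set from shams without seeing volumes. Only stationary domes enter the comparison of baseline-normalized volumes with drug-treated shams.

**3. What should she expect, and how confidently?**

She should expect inflation, because field-driven transport appears to fill lumens regardless of which surface faces them. Dome evidence is limited to one kidney line and one inhibitor, so she should check that deflation turns into inflation as speed falls and that ion transport blockers reduce it.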